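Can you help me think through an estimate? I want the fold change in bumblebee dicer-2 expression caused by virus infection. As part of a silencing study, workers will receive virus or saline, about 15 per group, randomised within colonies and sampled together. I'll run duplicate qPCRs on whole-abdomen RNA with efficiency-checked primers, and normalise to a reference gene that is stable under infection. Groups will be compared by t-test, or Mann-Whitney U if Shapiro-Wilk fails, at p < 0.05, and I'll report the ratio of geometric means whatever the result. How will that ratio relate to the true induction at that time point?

Let's follow a bee through the procedure and ask what else could move dicer-2. Restraint, any chilling, the saline and a needle wound if we inject can all alter stress and immune genes, but both groups receive them. The virus preparation may also carry material from the host in which it was grown. To distort our ratio, that material would have to induce dicer-2 on a scale comparable to replicating virus, which is unlikely for a diluted, purified stock. Extraction and reverse transcription losses are shared, while the stable reference and checked efficiencies cover the main measurement biases.

The silencing context deserves a thought, because double-stranded RNA, even an irrelevant control sequence, can itself induce dicer-2 in bumblebees. If these workers received it, the baseline could rise and compress the fold change. As described, though, they receive only virus or saline, so we have no reason to build that effect into this comparison.

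Then we come to the choice of test. With about 15 bees per group, a borderline difference could pass a t-test and fail Mann-Whitney, or the reverse. But neither test enters the calculation of the ratio. It would bias what we report only if we kept significant results and dropped the rest, and you will report it regardless. Geometric means also suit qPCR, where variation is roughly additive on the cycle scale.

So we should expect the ratio to be an approximately unbiased estimate, on the log scale, of the true whole-abdomen induction at that time point, with no built-in inflation or compression. If the standard deviation between bees were roughly one cycle, the standard error of the difference would be about 0.37 cycles, giving a 95% interval of roughly 1.7-fold either way. We should calculate that interval from the normalised log values and report it alongside the ratio.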